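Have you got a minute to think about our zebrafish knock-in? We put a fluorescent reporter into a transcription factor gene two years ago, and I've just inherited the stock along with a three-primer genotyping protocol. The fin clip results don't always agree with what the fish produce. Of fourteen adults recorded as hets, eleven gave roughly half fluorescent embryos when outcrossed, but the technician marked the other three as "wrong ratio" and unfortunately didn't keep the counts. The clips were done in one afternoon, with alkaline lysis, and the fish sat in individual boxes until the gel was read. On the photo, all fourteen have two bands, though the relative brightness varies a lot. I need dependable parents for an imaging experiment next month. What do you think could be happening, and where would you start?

My best bet is that those three aren't hets. They could be wild types with a false knock-in band from carryover during clipping, or homozygotes with a contaminating wild-type band if the stock came from an incross. Three-primer competition in crude lysates makes brightness unreliable, and fish can also get swapped between boxes.

I'd outcross the three to wild types again and count about 100 embryos each when expression is strongest. No fluorescence suggests a wild type, nearly 100% a homozygote, and about 75% a second, unlinked insertion. Half means the original scoring was probably off. If fluorescence is low or absent, genotype a dozen or two dark embryos, since carriers among them point to a silenced or damaged reporter.

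Meanwhile, re-clip all fourteen with a fresh blade each, dilute the lysates about tenfold, and run the two allele reactions separately with water, wild-type and known carrier controls. Keep the fish individually identified. As the stock is inherited, sequence both insertion junctions once, using genomic primers outside the homology arms.

For next month, use the best of the eleven, since their offspring are stronger evidence than the gel. Set up a trial cross now to confirm the expression pattern, and image outcross embryos, which carry one reporter copy and keep an intact copy of the transcription factor.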